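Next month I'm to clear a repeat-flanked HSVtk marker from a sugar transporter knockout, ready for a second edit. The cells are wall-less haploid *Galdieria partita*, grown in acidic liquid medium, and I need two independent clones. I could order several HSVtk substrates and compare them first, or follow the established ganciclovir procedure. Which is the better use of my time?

I'd be trusting a customary drug to remove nearly every cell, and that trust can fail when a method crosses into a new organism. If the drug only slows growth there, rare recombinants are lost in the crowd. *Cyanidiococcus* is the warning: ganciclovir hardly inhibits its CAT–HSVtk cells, for unexplained reasons, and 5-fluoro-2′-deoxyuridine at 10 µg/mL is used instead.

That trap requires a change of host, though, and I'm making none. *G. partita* is the very species in which ganciclovir is known to work. Its weakness in another genus takes nothing away from that, so comparing substrates would only delay the second edit.

I'll follow the ganciclovir procedure at its usual dose in two separate cultures, isolate a clone from each, and confirm excision by the routine flanking and cassette-specific PCRs.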